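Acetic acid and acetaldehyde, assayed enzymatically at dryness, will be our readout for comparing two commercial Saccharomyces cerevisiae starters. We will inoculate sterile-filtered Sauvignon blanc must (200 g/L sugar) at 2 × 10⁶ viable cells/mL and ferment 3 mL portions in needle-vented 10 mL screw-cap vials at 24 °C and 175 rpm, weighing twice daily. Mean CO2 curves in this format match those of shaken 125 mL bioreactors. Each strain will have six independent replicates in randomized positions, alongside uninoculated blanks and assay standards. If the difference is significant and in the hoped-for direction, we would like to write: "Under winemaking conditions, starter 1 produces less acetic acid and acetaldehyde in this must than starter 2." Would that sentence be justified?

Six independent replicates in randomized positions should give a fair comparison, and sterile filtration removes the worry of bacteria making the acetic acid. The standards and blanks cover calibration and must background. So I'd believe a difference between the vials, and the question is whether it would carry over to a tank.

The needle lets CO2 out, but it also lets out acetaldehyde, which boils at about 20 °C. Uninoculated blanks can't measure that loss, since they have no fermentation gas sweeping through them. Equal proportional losses would preserve the ranking, though a strain that finishes earlier could lose more while awaiting sampling.

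Then there's the shaking, which keeps the yeast suspended but also aerates the must. About 7 mL of headspace air holds roughly 2 mg of oxygen. Over 3 mL, that's more than 600 mg per litre, whereas a winery fermentation might receive 10 to 20. CO2 will flush much of it out, but the yeast will be consuming oxygen before then, and just a few percent would match the winery dose. Air can also return through the needle as fermentation slows, just before you sample.

Would that affect both starters equally? We can't assume so. Oxygen changes sterol synthesis and how yeast reoxidize NADH, and both your compounds are tied closely to that redox balance. Aeration often lowers acetic acid, while late exposure can raise acetaldehyde, though results on how shaking small vials shifts these compounds differ between labs. Strains differ in their oxygen needs, so the gap could shrink or even reverse in a largely anaerobic tank.

The matching CO2 curves might seem to answer this, but those bioreactors were shaken too. Besides, CO2 tracks bulk sugar conversion. A shift of 0.2 g/L in acetic acid matters to a winemaker, yet represents only about 0.1% of your sugar, so the curves wouldn't reveal it.

So even a significant result wouldn't justify "under winemaking conditions", which would need a comparison in larger, unshaken ferments with cellar-like oxygen exposure. I'd run your experiment as a screen and, if it comes out as hoped, write: "In shaken, needle-vented 3 mL fermentations of this must at 24 °C, starter 1 left lower concentrations of acetic acid and acetaldehyde at dryness than starter 2."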